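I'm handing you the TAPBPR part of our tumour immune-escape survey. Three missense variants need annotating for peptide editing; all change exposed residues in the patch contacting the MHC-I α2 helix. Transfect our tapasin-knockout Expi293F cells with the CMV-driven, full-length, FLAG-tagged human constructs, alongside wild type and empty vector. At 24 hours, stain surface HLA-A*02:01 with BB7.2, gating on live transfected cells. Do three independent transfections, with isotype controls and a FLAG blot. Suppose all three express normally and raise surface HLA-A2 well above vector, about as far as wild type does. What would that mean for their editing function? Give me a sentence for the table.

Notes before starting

What has to happen for BB7.2 staining to rise in these cells? More folded HLA-A2 has to reach the surface and stay there. The antibody reports that quantity, with little regard for which peptide sits in the groove, so I need to work out how tightly the rise is tied to editing.

Unequal transfection or unstable protein could blur the comparison, but gating, three transfections and the FLAG blot handle those adequately. Endogenous TAPBPR is also present in the vector control, so it can't explain an increase over vector. I would believe the rescue itself, and conclude that each variant still engages HLA-A2 to some degree.

The mechanism is less secure. TAPBPR both stabilises peptide-receptive MHC-I and catalyses peptide exchange. Without tapasin, simply holding nascent A2 in a loadable state could increase its export, even if selection for tightly bound peptides were poor. A2 is also relatively capable of loading itself. A variant could therefore keep enough chaperone activity to restore staining while having lost much of its editing. The position of these residues makes that plausible, since contacts at the α2 helix help widen the groove to release peptide, and acting on a loaded molecule may demand more of the interface than binding an empty one.

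Dose compounds this. CMV-driven expression can keep a weakened interface occupied and push the readout to its ceiling. A band as strong as wild type only shows that both are equally overexpressed. Normal editors and substantially impaired ones could thus give the same result. I'm confident the assay can't separate them, though it offers no evidence that these variants actually are defective. Settling that would take a direct peptide-exchange measurement, so I'll enter editing as undetermined.

The table will read: "All three variants express normally and restore surface HLA-A*02:01 comparably to wild type when overexpressed in tapasin-knockout cells, consistent with retained chaperone activity; peptide editing was not directly measured, and a defect is not excluded."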